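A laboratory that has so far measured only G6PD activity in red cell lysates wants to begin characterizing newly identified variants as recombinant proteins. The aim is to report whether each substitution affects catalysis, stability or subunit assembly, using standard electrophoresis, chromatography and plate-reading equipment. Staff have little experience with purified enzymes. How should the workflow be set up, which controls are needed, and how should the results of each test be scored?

Establish the workflow with wild type first. Express His-tagged protein in E. coli at 18°C, then purify by nickel affinity and size exclusion. Compare three independent preparations per variant with parallel wild type, a known variant such as Canton, and an empty-vector preparation.

For catalysis, follow 340 nm against substrate-free blanks, titrating each substrate with the other saturating. Report kcat and Km. Dilute enzyme in 0.1 mg/mL BSA to limit losses.

For stability, heat for 20 minutes across 37 to 60°C and report the temperature that halves activity. Match NADP+ concentrations, since it stabilizes G6PD.

For assembly, score size-exclusion peak fractions at equal loading, or use native gels for larger panels. Run unheated on SDS gels, wild type mostly dissociates while severe variants can persist as a slower, defective dimer, so score each band separately. This varies between labs, so check against activity and size exclusion.

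Provisionally flag twofold kinetic changes, 3°C shifts and reproducible tetramer loss or increases in monomer or slow dimer. Variants can fall into several categories.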